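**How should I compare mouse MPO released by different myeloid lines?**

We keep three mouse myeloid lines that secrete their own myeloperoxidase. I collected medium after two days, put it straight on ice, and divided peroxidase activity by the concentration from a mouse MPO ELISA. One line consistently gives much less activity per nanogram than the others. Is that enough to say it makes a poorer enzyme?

**Best answer:** Not yet. Cells and light-exposed medium produce hydrogen peroxide, which irreversibly inactivates secreted MPO. Your ELISA includes the dead enzyme, and the loss can vary enough between lines to reverse a ranking. Ice cannot undo what happened in the incubator.

Regrow the cultures in the dark, in complete medium containing catalase, and replace it every 24 hours. Try about 0.5 µM first. That is no established optimum, and rescue has been seen in only a few lines, so titrate in yours and choose a shared dose on the plateau for all three. Keep catalase-free cultures alongside.

At harvest, add 50 nM catalase and 1 mM PMSF, spin, and store at −80°C. Capture the enzyme on plates coated with an antibody against mouse MPO, then wash before adding TMB, since leftover catalase consumes the assay's peroxide. Run the ELISA in separate wells, calibrate both assays with the same purified mouse MPO, and calculate 100 × active/total.

If the gap closes, it reflected peroxide exposure. Suspect the enzyme only if it persists at saturating catalase.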